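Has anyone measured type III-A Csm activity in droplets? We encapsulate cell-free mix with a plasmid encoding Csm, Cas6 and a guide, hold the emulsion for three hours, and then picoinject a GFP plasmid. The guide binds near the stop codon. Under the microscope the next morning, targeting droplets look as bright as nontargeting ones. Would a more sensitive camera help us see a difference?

Before changing cameras, encapsulate all the plasmids together. Your holding step is a pre-expression period, which strengthens Cascade repression but can make active Csm look inactive. Also try several guides near the start of the transcript, since a late site may give no repression. Subtract the intensity of mix-only droplets from both populations, then divide targeting by nontargeting. These defaults rest on limited evidence from bulk reactions, so once a guide works, compare co-encapsulation with delayed injection, each against its own nontargeting droplets. Until then, equal brightness is inconclusive.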